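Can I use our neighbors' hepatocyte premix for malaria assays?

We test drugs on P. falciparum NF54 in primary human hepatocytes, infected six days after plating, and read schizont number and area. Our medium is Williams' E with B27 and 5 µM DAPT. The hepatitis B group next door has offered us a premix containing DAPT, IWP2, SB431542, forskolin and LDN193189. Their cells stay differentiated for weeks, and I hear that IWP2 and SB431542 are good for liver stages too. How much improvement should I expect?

Expect none, and probably a loss in both number and area. DAPT, IWP2 and SB431542 are each useful alone, yet the five-part premix is unlikely even to beat plain B27 medium. Neither good ingredients nor well-differentiated cells predict what a blend does to schizonts.

Stay with DAPT, which helps both your readouts, and evaluate alternatives singly. The evidence on the premix is mostly from one strain, so check it if you wish. Infect base, single-additive and premix wells together, using one donor and sporozoite batch, and switch only if the premix beats them all.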